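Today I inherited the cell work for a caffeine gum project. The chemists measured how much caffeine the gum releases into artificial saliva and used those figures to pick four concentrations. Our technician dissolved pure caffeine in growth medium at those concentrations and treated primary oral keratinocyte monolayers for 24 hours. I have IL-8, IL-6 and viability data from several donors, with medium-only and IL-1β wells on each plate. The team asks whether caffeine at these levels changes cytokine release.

The detail that matters is that the caffeine reached the cells dissolved in growth medium. Artificial saliva appears in the project file, but it stayed on the chemistry bench and only helped set the doses.

Had the technician pipetted the release samples onto the cells, I would be worried. Saliva made of nothing but salts can, at 5–20% v/v, drive a dose-dependent IL-8 increase of up to around 15-fold in such monolayers while they remain fully viable. Recipes with mucin and enzymes can move IL-8 and IL-6 in opposite directions, whereas 3D tissues seem to have no consistent IL-8 response. I would then have to titrate blank saliva and let the results decide the vehicle, percentage and model.

These cells never met saliva, so medium alone is the correct vehicle control. I will analyse the plates in the normal way.

1. I will check the ELISA standards, make sure the samples fall within range, and correct for dilution.
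2. I will confirm that IL-1β produced a clear response, so that a flat caffeine curve would mean something.
3. I will look at viability and flag any dose with substantial cell loss, which would complicate the cytokine reading.
4. For each donor and cytokine, I will average replicate wells and divide the treated concentration by the medium-only concentration from the same plate.
5. I will test for a dose trend on log concentrations with donor as a blocking factor, and report absolute values beside the fold changes.

If there is a reproducible change, I can assign it to caffeine. I will word the conclusion around that ingredient, since it is what the team asked about and what the cells received. The existing controls are enough, so I can start this afternoon.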